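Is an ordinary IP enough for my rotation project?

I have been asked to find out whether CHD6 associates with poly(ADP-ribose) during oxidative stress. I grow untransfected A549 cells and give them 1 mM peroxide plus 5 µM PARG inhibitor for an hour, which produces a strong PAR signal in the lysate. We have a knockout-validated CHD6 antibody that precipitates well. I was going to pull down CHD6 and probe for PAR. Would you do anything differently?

**Best answer:** I would run it as you describe. The time to worry with CHD6 is when you overexpress it. Extra copies sharply lower the amount of PAR formed after peroxide, leaving little to come down with the bait, and blocking PARG only protects whatever was formed. In that situation you would offer the extract immobilized biotin-PAR instead. Your cells are untransfected, so they contain their normal amount of CHD6, and you can already see plenty of polymer in the lysate.

Harvest on ice with protease, PARP and PARG inhibitors in the lysis buffer, so that PAR is neither added nor removed in the tube. Divide each cleared lysate between your antibody and a matched control IgG, and process cells without peroxide alongside. After washing, probe inputs and eluates for both PAR and CHD6.

Enrichment of PAR over the IgG lane supports association, although it cannot tell you whether another protein links the two. If you see none, check CHD6 recovery and bear in mind that weak interactions can be lost during washes.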